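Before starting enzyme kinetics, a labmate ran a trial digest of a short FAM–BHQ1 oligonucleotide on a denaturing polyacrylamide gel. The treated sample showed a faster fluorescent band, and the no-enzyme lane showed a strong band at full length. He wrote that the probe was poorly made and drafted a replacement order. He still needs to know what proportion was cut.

That band does not justify reordering, so he should test quenching in solution first. Denaturing PAGE can largely disable BHQ1, probably chemically, leaving good probe over half as bright as its product. Corrections from solution quenching or FRET distances would then greatly understate cutting.

Because the loss may differ between setups, he should run equimolar uncut and completely cut standards and take f as their background-subtracted intensity ratio, cut over uncut. The proportion cleaved is P/(P + f × S), where P and S are his sample's product and full-length signals.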